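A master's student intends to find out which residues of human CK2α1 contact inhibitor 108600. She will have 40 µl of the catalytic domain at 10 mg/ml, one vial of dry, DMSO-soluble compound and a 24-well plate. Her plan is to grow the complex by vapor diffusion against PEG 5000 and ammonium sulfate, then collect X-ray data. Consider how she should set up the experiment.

**Question 1. What should she dissolve the compound in, and why?**

She should use 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, with the inhibitor at 10 mM. DMSO is tempting because 108600 dissolves in it. However, adding that stock to CK2α1 in a PEG/ammonium sulfate drop leads to heavy precipitate and no crystals. Delivered in the Cremophor mixture, the compound gives thin plates that diffract to high resolution, with the inhibitor in the ATP site. Her choice of solvent therefore decides whether she has anything to measure.

**Question 2. How does she get from that stock to a confirmed complex?**

She fills the wells with 21% PEG 5000, 200 mM ammonium sulfate and 100 mM Tris-HCl pH 7.5. On each cover slide she mixes 1 µl of protein with 1 µl of well solution and adds 0.2 µl of stock. The inhibitor concentration is then 10 mM × 0.2/2.2, or about 0.9 mM. She seals the slides over the wells and grows the crystals at 20 °C. After data collection, she confirms binding with an omit map before listing any contacts.

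**Question 3. A classmate says that Cremophor micelles do all the work, so she can skip the ethanol and PEG 400. Should she?**

No. Micelles might help keep the inhibitor dissolved, but that is only a hypothesis. Even the identity of the precipitate is unsettled, since the compound could be leaving solution or DMSO could be bringing down the protein. The complete mixture is what is known to give crystals, so she should prepare it with all four components.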